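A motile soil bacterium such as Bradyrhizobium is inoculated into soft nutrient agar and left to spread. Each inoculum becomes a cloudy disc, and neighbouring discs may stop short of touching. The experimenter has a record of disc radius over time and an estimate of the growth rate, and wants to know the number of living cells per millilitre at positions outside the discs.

These images arise as cells swim, multiply and eventually scatter enough light to show against the agar. The rim is therefore a contour at some unknown density, Nₑ.

A simple travelling front gives N(x) = Nₑ exp(−x/L), where x is distance beyond the rim and L is a decay length. Borrowing Nₑ = 10⁷–10⁸ cells/ml from broth and inferring a short L from front speed predicts around 10⁵ a few millimetres out.

Neither input is secure. A thin, hazy layer can raise Nₑ, while cells swimming ahead without growing to full density can lengthen the tail. Their relative importance is unknown. For B. diazoefficiens in 0.35% agar, expect about 10⁷ CFU/ml at 4 mm, a hundredfold more, and 10⁸ between colonies.

N must therefore be measured. Disperse 100 µl of agar in 900 µl of diluent and plate triplicate 20 µl drops at total dilutions D from 10⁻² to 10⁻⁶. The mean count is C = 0.02 × D × N, so N = C/(0.02 × D). Sample several distances, since these single-strain guides do not establish the tail's shape.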